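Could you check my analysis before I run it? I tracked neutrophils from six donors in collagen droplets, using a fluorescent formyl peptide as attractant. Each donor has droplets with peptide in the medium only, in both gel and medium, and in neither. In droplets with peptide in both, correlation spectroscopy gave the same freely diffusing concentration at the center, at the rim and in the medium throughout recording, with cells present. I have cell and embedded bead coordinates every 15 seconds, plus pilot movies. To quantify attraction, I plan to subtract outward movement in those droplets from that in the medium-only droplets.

Your subtraction is sound. It becomes misleading when equal added concentrations leave unequal free concentrations, as might happen if collagen adsorbs the attractant or cells consume it. The control then holds a weak outward gradient, and subtracting it discards some real chemotaxis. You measured the free peptide under recording conditions and found it uniform, so your control supplies what you need, which is stimulated cells without a gradient.

1. Fix one analysis window from the pilot movies and apply it everywhere, since the directional response can fade within minutes.
2. Use the bead tracks to check stage movement and position jitter. Retain the 15-second spacing in all conditions, because measured speed depends on it.
3. Convert each cell position to a distance r from the droplet center. Calculate outward velocity as v = mean[r(t+Δt) − r(t)]/Δt and speed as s = mean(step length)/Δt, with Δt = 0.25 min.
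4. Confirm that v is close to zero in droplets without peptide.
5. For each donor, calculate chemotaxis as v(medium only) − v(both). This is your main result, and a positive value means movement toward the peptide beyond that produced by stimulation alone.
6. Calculate chemokinesis, the change in speed, as s(both) − s(neither). Give the chemotactic index v/s for each condition as well.
7. For an additional check on geometry, take stimulated tracks away from the rim, rotate them randomly about their starting points and recompute v many times. A directed response should exceed the resulting distribution.
8. Report the mean differences with confidence intervals across the six donors, and show each condition's v beside them.

Include the spectroscopy measurement in your methods, since it justifies your choice of reference. You need no further correction.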